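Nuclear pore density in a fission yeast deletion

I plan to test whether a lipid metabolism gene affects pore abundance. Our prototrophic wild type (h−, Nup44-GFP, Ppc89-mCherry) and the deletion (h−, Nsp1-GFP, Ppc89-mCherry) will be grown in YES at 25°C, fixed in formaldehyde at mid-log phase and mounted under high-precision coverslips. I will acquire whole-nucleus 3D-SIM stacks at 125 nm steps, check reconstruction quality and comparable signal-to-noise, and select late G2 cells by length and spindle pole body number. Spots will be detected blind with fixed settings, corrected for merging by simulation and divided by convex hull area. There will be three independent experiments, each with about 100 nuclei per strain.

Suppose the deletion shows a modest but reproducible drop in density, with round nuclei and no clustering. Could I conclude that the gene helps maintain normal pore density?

A modest fall in spots per unit area could come from geometry, detection or the pores themselves. A lipid mutant might distort the envelope and make a convex hull misleading, but round nuclei largely remove that concern. Selecting by length and spindle pole body number limits cell cycle differences. Neighbouring pores will sometimes merge at SIM resolution, but you correct for that, and the absence of clustering makes a large difference in merging less likely.

The harder problem is that your strains differ in two ways. The wild type carries Nup44-GFP and the deletion carries Nsp1-GFP, so genotype is completely confounded with the pore marker. Both proteins belong to the central channel, which makes them look interchangeable, but Nsp1 also sits in a second subcomplex on the cytoplasmic side. They can differ in copies per pore, brightness and background, so fixed detection settings may capture different fractions of the pores. Either fusion could also mildly affect pore assembly and change the true number.

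Your checks would not exclude this. Comparable signal-to-noise describes the spots you see and says little about those you miss, or about whether a tag is fully functional. The simulation corrects overlap, not labelling. A marker effect would also recur in all three experiments, giving just the small, reproducible difference you describe. One might expect brighter Nsp1 spots to raise the count, but they could also obscure dim neighbours, so the direction is not safe to assume.

I would not draw the conclusion from this comparison, because there is a real risk that the drop belongs to the tag. I am sure the design cannot separate the two explanations, although the gene may well have an effect. Make one change: put the deletion into your Nup44-GFP, Ppc89-mCherry background and compare it with that parent using the same pipeline. If the drop persists, you can reasonably conclude that the gene helps maintain normal pore density.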